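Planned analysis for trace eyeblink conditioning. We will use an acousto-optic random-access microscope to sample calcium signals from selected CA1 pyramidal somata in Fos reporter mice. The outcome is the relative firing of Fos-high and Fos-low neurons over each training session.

These traces arise when spikes admit calcium, which brightens the indicator. In slices, Fos-induced cells brighten less per spike despite similar kinetics and electrophysiology, so uniform inference probably undercounts them. We will accordingly take equal estimates to suggest higher or differently patterned Fos-high firing. Because this is unconfirmed in behaving animals and may vary between preparations, we will image patched cells of both classes while evoking known spikes. Given roughly linear responses, relative firing is the high-to-low ratio of integrated signal per second divided by the corresponding ratio per evoked spike.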